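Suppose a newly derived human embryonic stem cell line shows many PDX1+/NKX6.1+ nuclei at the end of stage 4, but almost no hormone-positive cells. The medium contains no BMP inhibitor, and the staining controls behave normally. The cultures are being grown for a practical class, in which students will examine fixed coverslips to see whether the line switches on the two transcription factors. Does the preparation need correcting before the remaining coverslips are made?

**When this appearance can mislead.** A strong double stain is insufficient for approving a new protocol for beta cell production. In at least one protocol without BMP inhibition, the NKX6.1+ progenitors also express intestinal CDX2 and give very few C-peptide+ cells after induction. Having few premature endocrine cells offers no reassurance about that. Anyone who needs beta-like cells from a new protocol should measure CDX2 within the NKX6.1+ population and induce a sister well.

**What applies here.** These coverslips will be fixed at stage 4, and the class is asking only whether PDX1 and NKX6.1 come on. The double stain measures that directly. A nucleus containing both proteins answers the question whether or not it also contains CDX2, and regardless of what the cell might have become later. Hormone-positive cells are not needed for the exercise, so an extra stain, an induction test or added Noggin would not improve the answer.

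**Action.** Record that the line expresses both factors, and prepare the remaining coverslips with the same medium and the usual double stain.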